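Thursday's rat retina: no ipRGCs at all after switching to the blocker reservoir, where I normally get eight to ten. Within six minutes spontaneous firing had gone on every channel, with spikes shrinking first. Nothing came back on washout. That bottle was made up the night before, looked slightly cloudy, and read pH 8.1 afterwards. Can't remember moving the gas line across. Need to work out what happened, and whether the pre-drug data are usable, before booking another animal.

My best bet is that I left the blocker reservoir ungassed. Bicarbonate medium loses CO2, turns alkaline and precipitates calcium salts, explaining both pH 8.1 and the cloudiness. The retina would also have been hypoxic, which fits shrinking spikes followed by irreversible silence. Synaptic blockers alone should leave ipRGCs firing.

In order of likelihood, the possibilities and checks are:

1. The bottle was not gassed. If I still have it, I'll bubble a sample with carbogen for 20 minutes. A return to about pH 7.4 supports this, although any bottle left standing drifts alkaline, so the late reading isn't proof.
2. The solution was made incorrectly. If the pH stays high, or osmolality differs from my normal medium by more than about 10 mOsm/kg, I'll check the dilutions and any NaOH used to dissolve drugs, then remake the stocks.
3. Flow stopped at the switch. That wouldn't explain the bottle, but a dummy run will reveal an airlock or a line clogged with precipitate.

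The pre-drug data should be usable if spike amplitudes, firing rates and light responses were stable up to the switch. I'll cut the recording there and keep it for analyses that don't need confirmed ipRGC identity. This retina gets excluded from ipRGC counts, rather than entered as zero.

Before booking another rat, I'll flush the lines, clean the array and rehearse the switch, checking flow, temperature and pH at the chamber. On the day, I'll split one fresh batch of gassed medium and add blockers to half. Each reservoir gets its own gas line, running for at least 20 minutes beforehand, so there is nothing to remember to move. Anything cloudy gets discarded.

If spikes shrink again, I'll return to control medium immediately. Should that happen with pH and flow both correct, I'll try fresh drug stocks one at a time on a spare piece kept oxygenated in the dark.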